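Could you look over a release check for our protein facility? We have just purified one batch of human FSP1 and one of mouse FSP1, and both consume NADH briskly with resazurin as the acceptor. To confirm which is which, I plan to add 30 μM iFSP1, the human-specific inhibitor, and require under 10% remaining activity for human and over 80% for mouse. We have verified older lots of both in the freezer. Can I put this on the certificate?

That rule would fail good mouse protein. Although iFSP1 is human-specific in cells, it inhibits both purified enzymes in this assay, with IC50 values near 0.33 μM for human and 13 μM for mouse. At 30 μM, expect only about 30% of mouse activity to remain. Test near the geometric mean, 2 μM, where roughly 14% of human and 86% of mouse activity should remain. These estimates rest on one laboratory's values, so first titrate both verified lots at your release substrate concentrations, and take the certificate's dose and limits from those curves.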